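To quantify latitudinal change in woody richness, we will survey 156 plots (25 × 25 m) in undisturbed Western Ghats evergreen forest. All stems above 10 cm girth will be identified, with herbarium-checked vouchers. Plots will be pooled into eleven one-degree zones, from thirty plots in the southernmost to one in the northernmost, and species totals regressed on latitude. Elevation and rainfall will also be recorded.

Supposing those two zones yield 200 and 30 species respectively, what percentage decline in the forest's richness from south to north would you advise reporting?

The arithmetic gives me 170 fewer species out of 200, or 85%, but I want to see what each step does to those counts. The fixed plot size and girth threshold treat all zones alike, and checked vouchers keep the names consistent. Pooling looks like mere bookkeeping, yet besides grouping plots by latitude it sets how much forest each total represents. Thirty plots cover 1.875 hectares, while one covers 0.0625 hectares.

Could that difference explain a nearly sevenfold gap? At a rough 100 stems per plot, I am comparing 3,000 stems with 100. The northern plot probably could not hold 200 species even if every stem were different. Tropical forests contain many rare and patchily distributed species, so totals keep climbing as plots are added. If richness rises with area to a power of roughly 0.4 to 0.6 at these small scales, thirty times the area gives about four to eight times the species. The observed ratio of 6.7 falls within that range, so a single southern plot might well hold just 30 species too.

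The regression then carries this effect into its slope, because effort falls as latitude rises. Recording rainfall and elevation does not remove it. A real northward decline is plausible as the dry season lengthens, but these totals cannot separate it from sampling.

I would advise reporting no percentage decline from these two totals, and certainly not 85%. I would instead model richness per plot against latitude across all 156 plots, allowing for elevation and spatial clustering, and rarefy to a common stem count or coverage when comparing zones. If southern plots average 30 species, there is no sign of a plot-scale decline, whereas an average of 50 would suggest about 40%. Even that would rest on one northern plot, so I would report the fitted decline with its interval, and add northern plots before making claims about whole-zone richness.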